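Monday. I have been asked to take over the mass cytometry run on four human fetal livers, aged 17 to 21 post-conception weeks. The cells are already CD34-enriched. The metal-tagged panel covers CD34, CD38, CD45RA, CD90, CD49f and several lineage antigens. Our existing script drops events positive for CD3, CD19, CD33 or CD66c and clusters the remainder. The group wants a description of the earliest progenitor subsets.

I need to know what that filter removes before I trust any clusters. CD66c, like CD33, is widely expressed by fetal liver CD34+ cells at these ages, and detecting it with a metal changes nothing about the biology. The script could discard most of my progenitors and still draw a convincing map.

I will switch off lineage filtering and start with all live CD34+ singlets. I need Fc blocking, fetal metal-minus-one controls for thresholds, and adult blood mononuclear cells for an intensity comparison. I cannot simply call the bulk of the fetal signal background.

After applying asinh(x/5) and checking that background forms one peak, I will embed equal cell numbers per sample in one UMAP and confirm that fetal clusters contain several donors.

The deciding step is to display CD66c and CD33 over the CD38−CD45RA− cells that carry CD90 and CD49f. On each donor's biaxial plots, I will count what proportion each filter would delete. Those two filters stay off unless it is trivial. Whether the positive cells function as stem cells remains a separate experiment.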